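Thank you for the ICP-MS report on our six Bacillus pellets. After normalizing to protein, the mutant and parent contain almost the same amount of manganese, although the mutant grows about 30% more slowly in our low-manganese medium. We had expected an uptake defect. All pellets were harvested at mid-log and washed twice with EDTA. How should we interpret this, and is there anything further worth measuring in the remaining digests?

These results give no evidence of a manganese deficit, but they do not exclude an uptake defect. Slower growth can offset slower import, so the same content at a 30% lower growth rate implies roughly 30% less net uptake per unit time. That could be either the cause or the consequence of slow growth.

In the remaining digests, I would measure:

- Iron and zinc, since an imbalance can interfere with manganese use.
- Magnesium and phosphorus, to cross-check the protein normalization and reveal leakage during the EDTA washes.

The most useful next experiment is a growth comparison with 1 to 10 µM added manganese. Rescue would support a problem acquiring or using manganese, which a short uptake time course in starved cells could distinguish. A stronger starvation signal, such as mntH expression, at the same manganese content would suggest that the mutant needs more. Try iron separately too, since it may also rescue such a mutant. Without rescue, complement the mutation and look for another cause.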